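A measurement that responds to two things will flatter whichever group has more of the one you forgot.

Microbiologists rank bacterial detergents by the halo around a colony on oil-misted agar. Yet a strain with a modest halo can yield the most active extract, probably because its poorly soluble molecules stay close to home. The halo rewards travel as well as potency.

Psychologists score how well people learn to ignore a place where distractions often appear. Easily distracted people tend to score higher, having more distraction to overcome. In both fields, the winner may be excelling at something other than the advertised quality.

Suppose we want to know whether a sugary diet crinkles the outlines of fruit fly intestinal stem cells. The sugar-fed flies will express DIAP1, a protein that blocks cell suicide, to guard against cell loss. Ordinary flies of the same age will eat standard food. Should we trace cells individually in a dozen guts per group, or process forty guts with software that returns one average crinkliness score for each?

An average hides what sorts of individuals went into it, so a change in the mixture can pass for a change in the quality being scored. Here the counterpart of mobility or distractibility is cell size. Bigger stem cells have more convoluted edges, even in normal flies, and DIAP1 can make the cells bigger by itself. Nobody knows why. Sugar could thus be blamed for the work of the protective protein, and forty guts would only make the mistake more convincing.

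Trace the cells, keeping each one's area, and add DIAP1 flies on standard food. Only growth beyond what those flies show can be attributed to diet. For shape, choose a band of sizes common to both DIAP1 groups, take each gut's median score within it, and compare the diets. Report the all-cell result too, since growth may be part of what sugar does, but claim a separate effect on shape only if equally large cells differ.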